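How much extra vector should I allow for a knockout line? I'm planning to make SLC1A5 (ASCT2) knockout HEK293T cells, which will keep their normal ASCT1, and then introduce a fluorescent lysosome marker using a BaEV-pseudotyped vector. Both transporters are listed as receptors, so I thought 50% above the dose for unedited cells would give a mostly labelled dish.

Use VSV-G for this, as it delivers without ASCT2. Your usual BaEV dose mostly reflects ASCT2 entry. In HEK293T, overexpressed, tagged human ASCT1 admits short-tailed BaEV alpharetroviral vectors hundreds of times less efficiently, which would swamp a 50% margin. The gap for native ASCT1 like yours is unsettled.

If BaEV is required, compare knockout and unedited cells at MOI 0.1, 1 and 3, with mock and VSV-G controls, by flow cytometry on day 3. Expect only a partial gain from spinoculation. Scale up only if the knockout's measured percentage meets your needs.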